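Dear student,

A marker is only known to be exclusive among the cells someone has checked. Antibodies to CD4, for instance, are meant to strip mice of helper T cells. They can also restrain a transplanted myeloma, probably because it displays CD4 too, which can hide the loss of immune protection. I thought of this on reading your plan.

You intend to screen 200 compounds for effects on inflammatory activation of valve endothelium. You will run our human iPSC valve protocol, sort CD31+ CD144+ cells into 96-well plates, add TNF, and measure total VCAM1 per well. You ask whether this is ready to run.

Your antibodies also have an unintended target, and whatever they capture will shape the readout. Your counterpart of the myeloma is vascular endothelium, which this kind of protocol makes as well. A compound acting only on those cells could be advanced as a valve drug.

Please pilot a finer sort first. From live CD144+ cells, keep the LEPR+ CLDN5− fraction, and plate the vascular CLDN5+ fraction as a counterscreen. Resist using NPR3, however classic, because your valve cells lack it. Test the antibodies on unfixed cells, including a vascular positive control, and draw gates from fluorescence-minus-one tubes. Chamber endocardium will remain, so describe the screened cells as endocardial-enriched until you have benchmarked them against primary valve cells.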